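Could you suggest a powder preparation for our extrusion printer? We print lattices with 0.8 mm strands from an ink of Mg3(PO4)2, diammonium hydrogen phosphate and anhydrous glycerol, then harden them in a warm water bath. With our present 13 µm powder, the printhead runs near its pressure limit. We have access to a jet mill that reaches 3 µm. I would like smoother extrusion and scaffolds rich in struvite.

The standard move would be to jet-mill the whole batch, but that can raise the pressure and nearly abolish struvite without consuming more powder. Your ink takes its water from the bath. Fine grains probably narrow the pores and form an early crust, favouring the monohydrate dittmarite over the hexahydrate struvite. Even slender strands may be affected.

1. Keep most of your powder at 13 µm, and mill only a small portion to 3–4 µm.
2. Combine three parts coarse with one part fine. Small grains probably fill the gaps and release glycerol for flow, so the pressure should fall.
3. Print inks containing no fines, an eighth and a quarter, with identical salt and glycerol contents. Record steady pressure at the same flow rate through your actual nozzle.
4. Soak the lattices for three and seven days, then quantify both hydrates, newberyite and leftover powder by Rietveld analysis.
5. Adopt the smallest addition that prints well, since fines cost struvite.

This guidance comes from one injectable recipe, so those checks matter for your printer.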